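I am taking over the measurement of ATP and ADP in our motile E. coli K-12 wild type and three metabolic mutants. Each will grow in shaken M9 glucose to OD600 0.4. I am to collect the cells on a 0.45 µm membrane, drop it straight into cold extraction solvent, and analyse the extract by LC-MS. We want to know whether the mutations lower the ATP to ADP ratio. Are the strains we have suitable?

Motile K-12 on a membrane makes me think of colony shape. When single cells of at least one such strain grow on filters over 1.5% agar, their colonies are asymmetric by the next day. A flagellin deletion, ΔfliC, makes them symmetric, which is why it is the default parent for measuring shapes on filters.

My cells, though, do all their growing in a flask. They touch the membrane only on the way into the solvent, so no colony forms and no outline enters the result. Deleting fliC in four strains would take time and add a genetic change for no benefit.

What matters here is speed, because ATP turns over within seconds. I will have the solvent chilled and beside the manifold, filter one culture at a time, and keep the interval before quenching short and equal. I will harvest independent cultures at matched density, vary the order of strains, and quantify both nucleotides against standards. I am going ahead with the existing wild type and its three mutants.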